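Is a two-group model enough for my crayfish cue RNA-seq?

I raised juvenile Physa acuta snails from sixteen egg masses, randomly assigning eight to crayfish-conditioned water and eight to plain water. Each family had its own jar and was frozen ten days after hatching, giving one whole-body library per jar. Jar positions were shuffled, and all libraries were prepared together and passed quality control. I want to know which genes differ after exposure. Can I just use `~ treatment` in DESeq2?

In animals that grow by molting, whole-body expression swings widely over each molt cycle, and individuals of equal age need not be at the same point in it. In juvenile Daphnia sampled late in an instar, those swings can exceed the response to a predator and land unevenly on the treatments. The remedy there is to read the premolt genes kkv and nvd1 in each brood, contrast treatments within a shared sub-stage, and include a phase score in the model.

Your animals are snails, though. They enlarge their shells by adding material at the edge and never molt, so there is no premolt state for your families to be divided over. A score built from chitin synthase expression would not measure molt phase, and adjusting for it could erase part of a real response.

So yes, use `~ treatment`. Supply raw counts with the jar as the replicate, look over the usual sample plots for outliers, and report fold changes with adjusted p-values. Your design supports that comparison as it stands.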